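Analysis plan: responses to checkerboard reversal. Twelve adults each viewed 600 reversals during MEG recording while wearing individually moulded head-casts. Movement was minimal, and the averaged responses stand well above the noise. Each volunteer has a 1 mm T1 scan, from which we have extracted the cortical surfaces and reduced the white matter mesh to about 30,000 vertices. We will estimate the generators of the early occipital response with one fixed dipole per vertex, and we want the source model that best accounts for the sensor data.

Each dipole will point from its white vertex w to the corresponding pial vertex p, along (p − w)/‖p − w‖. We will retain identical vertices in both surfaces during decimation and recompute the lead fields. These link vectors depart from white-surface normals by roughly 25°, beyond the roughly 15° that clean MEG can resolve. We will not restore full-resolution normals or average them over patches, since a rotation of about 10° is unlikely to improve fit. Because supporting evidence is limited, we will check each volunteer for a free energy gain above 3 over decimated normals.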